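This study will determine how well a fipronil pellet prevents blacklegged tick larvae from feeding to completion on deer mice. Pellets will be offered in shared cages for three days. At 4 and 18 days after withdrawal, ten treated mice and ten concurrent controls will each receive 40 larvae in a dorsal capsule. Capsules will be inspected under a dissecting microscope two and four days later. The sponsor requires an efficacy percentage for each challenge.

The primary outcome will be the number of replete larvae recovered from each mouse. Mice will occupy individual wire cages over water moats, searched twice daily from infestation through day 4 and afterward while live larvae remain feeding. Flat larvae will be tallied separately.

Efficacy will equal 100 × (C − T) / C, with C and T the control and treated means per mouse. The calculation will be repeated for molted nymphs after about eight weeks.

Differences between microscope counts will not be reported as efficacy, because many feeders escape observation and dead larvae remain attached. When control is incomplete, subtraction may overstate efficacy by roughly ten to twenty points. That size rests on little evidence and will not serve as a correction, although computing both estimates will check it locally.

The mouse will be the replicate. Because one animal with low intake can produce all survivors, we will report how many mice yield replete larvae and compare individual yields with plasma fipronil sulfone. We will verify feeding on every control and compare the fractions of larvae accounted for between groups. Conclusions will cover capsule conditions only.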